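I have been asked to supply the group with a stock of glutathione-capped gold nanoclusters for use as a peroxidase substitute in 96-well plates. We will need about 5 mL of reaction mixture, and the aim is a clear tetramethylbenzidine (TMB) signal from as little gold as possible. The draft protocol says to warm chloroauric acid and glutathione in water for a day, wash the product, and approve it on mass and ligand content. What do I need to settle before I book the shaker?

The choice that matters most is the pH during growth, and the draft leaves it at about 2. Growing at pH 10 gives roughly 30 times the activity toward TMB. I would never notice the shortfall from the proposed approval checks, because both products have similar mass and ligand content. Base might change the gold's oxidation state or its bonding to the ligand, or just yield more active material. I don't need that resolved to use it.

I will set up five 1 mL tubes. Each gets 100 µL of 20 mM HAuCl₄, 736 µL of water and 150 µL of 20 mM glutathione, followed by 14 µL of 1 M NaOH. The base has to go in before heating, and it is my only extra step.

Should I try borohydride or an ethanol route while I'm at it? Those give less active clusters, although that ranking isn't established at pH 10. I will stay with glutathione alone in water.

The tubes then need 24 hours at 70 °C and 500 rpm. Next day I will exchange the clusters into Dulbecco's phosphate-buffered saline on 10 kDa filters, with three spins of 15 minutes at 5,000 × g, and finish with a 0.22 µm filtration.

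For approval, I want a measurement of the job the stock has to do. I will measure its gold concentration and record the initial rate of TMB oxidation at 652 nm, using pH 3 and 1 M H₂O₂. That gives me a reference for later batches too.

Someone could see pH 10 on the tube and assume that the plate buffer should be raised as well. These clusters lose activity in a neutral assay, just as the ordinary ones do. I will add the NaOH to the protocol and label the stock "Grown at pH 10. Run TMB assays at pH 3."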